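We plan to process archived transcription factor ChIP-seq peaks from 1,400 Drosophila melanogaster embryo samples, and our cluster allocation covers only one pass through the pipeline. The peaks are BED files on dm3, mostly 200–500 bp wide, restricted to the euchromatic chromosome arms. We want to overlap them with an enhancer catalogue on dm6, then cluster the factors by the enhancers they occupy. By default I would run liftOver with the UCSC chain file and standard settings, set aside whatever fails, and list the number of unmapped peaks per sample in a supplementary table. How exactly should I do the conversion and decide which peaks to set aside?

We are going to cluster factors by shared enhancers, so the conversion matters if it removes or misplaces peaks for some factors more than others. Let's see whether it has room to do that.

Factors that bind near heterochromatin would be the obvious casualties, because that is where dm6 changed most, with scaffolds joined, reoriented and added to the arms. But our peaks are restricted to the euchromatic arms, which were already essentially finished in dm3. There the sequence is nearly identical between assemblies, and conversion mostly shifts coordinates within long aligned blocks.

Peak width could also differ between factors, and wider intervals are more likely to cross an alignment break. At 200–500 bp, though, all our peaks are tiny relative to those blocks, so very few will meet a break. The default requirement that 95% of bases map tolerates small corrections while rejecting substantially disrupted intervals. Lifting only summits or relaxing the threshold would rescue too little to affect the clustering.

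Then we have the catalogue, which may contain enhancers in sequence that dm3 lacked. Those will be empty for every sample, so they give no factor a different occupancy pattern from another. Realigning the reads could recover binding there, but that would be a different project from comparing these archived euchromatic peaks.

Finally, does having one pass justify a more elaborate procedure? The conversion is cheap and deterministic, and it writes rejected intervals to a separate file with reasons. Our planned table will already show any sample with unusual losses.

The risk of conversion distorting the clusters is very small, so we go ahead as planned. We run liftOver on each BED file with dm3ToDm6.over.chain.gz, keeping the default minMatch of 0.95 and leaving multiple mappings off. We set aside exactly the peaks in the unmapped output, report their number per sample, and overlap the rest with the catalogue.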